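A faint total AKT band beside an intact actin band can mark a successful drug treatment. Prolonged exposure to ATP-competitive inhibitors can reduce this kinase by an unknown route, so using it as a Western blot reference inflates relative phosphorylation and can get good batches rejected.

A mouse given an unfamiliar injection may drink extra water, probably from stress. Its sucrose intake holds steady, but sucrose as a fraction of all drinking falls, mimicking lost pleasure. In each case, the procedure alters the divisor, and only the separate measurements reveal it.

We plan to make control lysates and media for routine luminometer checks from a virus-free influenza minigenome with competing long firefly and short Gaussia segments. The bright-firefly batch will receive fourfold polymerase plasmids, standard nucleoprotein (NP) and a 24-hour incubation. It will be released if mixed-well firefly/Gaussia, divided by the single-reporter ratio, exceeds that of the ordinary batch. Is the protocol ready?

The single-reporter ratio is the vulnerable divisor. Unlike the mice's total intake, it can fall, as AKT does, so a batch could pass as bright while being dimmer than the ordinary one.

The recipe invites exactly this. Increasing polymerase without NP reduces raw expression, most strongly for the long reporter, even as the normalised ratio rises. NP probably becomes scarce relative to polymerase, and firefly improves only when both are increased.

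Revise the protocol before use. Pilot fourfold amounts of all four plasmids against baseline and each separate increase, with total DNA equal and reporters both alone and mixed. Set release limits from replicated raw firefly readings in mixed wells, and never translate a fold change in the ratio into expected brightness.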